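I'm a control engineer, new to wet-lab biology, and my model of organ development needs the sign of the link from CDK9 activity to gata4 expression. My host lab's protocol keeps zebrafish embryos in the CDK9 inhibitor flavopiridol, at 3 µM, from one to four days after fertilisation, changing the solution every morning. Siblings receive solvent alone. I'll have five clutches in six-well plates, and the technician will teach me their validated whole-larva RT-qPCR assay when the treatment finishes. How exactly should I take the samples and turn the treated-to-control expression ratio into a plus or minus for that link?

CDK9 promotes transcriptional elongation, so I would expect inhibition to lower gata4, giving a positive link. Could the ratio rise even if that link is positive? It could, because qPCR normally divides by reference transcripts, and these also depend on CDK9. If they fall further than gata4, it will appear induced. Routine assay validation does not necessarily cover a general transcription inhibitor.

Three days also allows feedback and altered development. Since gata4 is expressed in heart and gut-associated organs, a stunted larva can change its gata4 share simply through tissue proportions. Daily renewal makes drug decay a small concern, and siblings control for solvent and background, but neither addresses these problems. I therefore want two precautions: an external RNA standard, and a short exposure that leaves anatomy little time to change.

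For each clutch, I would keep the planned treated and solvent wells, and add a pair exposed only for the last four hours or so. On day four, I would collect ten live larvae per well at the same time, euthanise them, remove the liquid, and homogenise each pool in lysis reagent containing an equal amount of foreign RNA. Technical replicates get averaged, leaving five biological replicates.

For each pool, I subtract the standard's Ct from the gata4 Ct. Control minus treated then gives the log2 expression ratio per larva, assuming near doubling each cycle. Its 95% interval is the mean across clutches plus or minus 2.78 standard errors. Because the input was lowered, an interval wholly below zero means plus, wholly above means minus, and spanning zero means unresolved.

I would take the model's sign from the short exposure, treating a conflicting three-day result as probably indirect. I expect plus with moderate confidence, as an effective link, since flavopiridol also inhibits other kinases.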